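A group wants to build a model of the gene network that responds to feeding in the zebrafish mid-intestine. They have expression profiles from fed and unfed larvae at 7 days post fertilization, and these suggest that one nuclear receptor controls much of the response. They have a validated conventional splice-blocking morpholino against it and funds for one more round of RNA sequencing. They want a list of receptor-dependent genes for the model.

**1. What treatment will make that list meaningful?**

The receptor must be reduced during the meal, by which time oligo delivered to the egg has lost most of its effect. Instead, immerse day-6 larvae in 20 µM morpholino for 24 hours, and maintain it during feeding. No delivery agent is required. Specialized mid-intestinal enterocytes engulf luminal fluid, and sufficient oligo reaches the RNA even though it enters through endosomes. Include fed and unfed groups for both target and control oligos.

**2. What material should be sequenced?**

Only those enterocytes take up the oligo, so whole larvae would bury the signal. Use fluorescein-tagged versions of both oligos, dissect 50–100 intestines per replicate, and sort the fluorescent cells. Support for this technique is still slim, so confirm reduced normal transcript by quantitative RT-PCR before paying for sequencing.

**3. Which genes belong in the model?**

Include those whose feeding response differs between target and control, checking key ones with a second oligo. The links apply to that segment alone. Because depletion is incomplete, an unchanged gene may still depend on the receptor.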